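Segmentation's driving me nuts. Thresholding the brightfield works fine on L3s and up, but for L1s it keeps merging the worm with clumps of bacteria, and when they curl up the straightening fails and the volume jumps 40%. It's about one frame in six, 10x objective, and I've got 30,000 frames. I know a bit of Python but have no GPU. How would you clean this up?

I'd replace the threshold with an ilastik pixel classifier and discard the curled frames. It runs on a CPU, and you rarely need every frame for a growth curve.

1. Train on 30 to 50 frames from different worms, labeling worm, bacteria and background. Include texture features and concentrate on places where clumps touch the worm.
2. Crop the images, test on a few hundred unseen frames, then run headless overnight and export probabilities.
3. In scikit-image, threshold at about 0.5 and keep the worm-sized object nearest the previous position. Fill only tiny holes, because filling the center of a coil inflates the volume.
4. Before straightening, skeletonize and prune short spurs. Reject masks with loops, branches or anything other than two endpoints.
5. Also reject frames whose length or width is more than about 10 to 15% from that worm's rolling median, which catches tight hairpins.
6. Smooth log volume over the remaining frames, interpolating only across short gaps.

Check 100 random overlays, and compare rejection rates across conditions and ages so that you aren't biasing the result. If clumps still merge, train a small U-Net on corrected masks using a free Colab GPU. For future recordings, thinner bacteria and a fluorescent body marker will remove most of the merging.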